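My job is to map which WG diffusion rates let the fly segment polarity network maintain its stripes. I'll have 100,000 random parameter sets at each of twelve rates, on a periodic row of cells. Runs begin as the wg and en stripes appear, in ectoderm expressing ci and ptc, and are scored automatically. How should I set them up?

Sampling noise is the obvious concern, but 100,000 draws will resolve even success rates below one percent. What matters more is that I'm joining a process already under way. If existing regulators default to zero, a multistable system can commit to the wrong state while they catch up.

In this network, WG could activate en before the repressor CN had accumulated. My map would understate maintenance, and I might reject diffusion rates at which stripes can persist.

Zeroing the ci and ptc products can lose roughly five of every six successes, so I'll compute their starting levels afresh for each draw. With EN and HH at zero in a single cell, I'll set the derivatives of ci, CI, CN, ptc and PTC to zero and use a root finder from several guesses, since integration may oscillate. Every cell outside the en stripe gets that solution. In each four-cell repeat, wg and WG start at 1 in one cell, en and EN at 1 just behind it, and everything else at zero.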